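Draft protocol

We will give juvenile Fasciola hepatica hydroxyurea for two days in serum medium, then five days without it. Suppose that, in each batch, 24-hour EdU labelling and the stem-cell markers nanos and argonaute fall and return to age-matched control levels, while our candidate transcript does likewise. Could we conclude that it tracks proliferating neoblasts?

Comments

Any recovery test relies on cells withstanding the treatment, since accumulated injury can masquerade as specific suppression. Streptozotocin similarly loses its selectivity for insulin-producing cells when a higher dose kills nearly the whole cultured islet. In flukes, a week at 25 mM hydroxyurea leaves proliferation low three days after washout despite renewed growth, so genuine neoblast transcripts should stay down.

That trap needs cells that fail to restart. Yours would be making DNA again after this exact exposure, so rebound is a fair criterion and supports your conclusion.

1. Keep the planned regimen.
2. Divide each readout by its age-matched control.
3. Advance the candidate if it falls and rebounds.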